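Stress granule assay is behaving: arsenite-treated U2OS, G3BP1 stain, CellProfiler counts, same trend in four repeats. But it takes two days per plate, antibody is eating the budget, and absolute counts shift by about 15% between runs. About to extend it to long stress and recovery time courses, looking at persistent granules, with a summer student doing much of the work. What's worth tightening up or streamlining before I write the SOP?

The assay is sound, and a 15% shift between runs is ordinary. Put untreated and standard arsenite wells (typically 0.5 mM, 45 minutes) on every plate, and analyze with run as a block.

- Titrate the primary over a fourfold to eightfold range in 96-well plates at 40 µl per well. Try one hour at room temperature for same-day staining, or a conjugated primary to drop the secondary.
- Stagger treatments so everything is fixed together, with time-matched controls.
- Pilot lower doses for long stress, around 50 to 100 µM, and sample recovery at 0, 1, 2 and 4 hours. Track cell number, since cell loss can masquerade as recovery.
- Report the percentage of granule-positive cells and granule area per cell, because fusion lowers counts. Define "persistent" beforehand and confirm it once with a second marker such as eIF3b.
- Fix the seeding density, warm washout steps, exposure and pipeline, after checking segmentation on recovery images.

An endogenously tagged G3BP1 line would eliminate staining and allow live tracking, so borrow one if you can. Avoid overexpression, which itself drives granules.

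Have the student reproduce your standard plate from the draft SOP first, including arsenite handling and waste. Their questions will show you what's missing.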